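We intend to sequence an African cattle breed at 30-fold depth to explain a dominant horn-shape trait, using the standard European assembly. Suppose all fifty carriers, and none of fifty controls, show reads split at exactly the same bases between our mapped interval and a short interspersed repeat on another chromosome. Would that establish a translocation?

Random chimeric molecules are the familiar concern, but they wouldn't recur at one base in fifty carriers and spare every control.

What troubles me is that one end of the event is placed by a repeat. Reads from sequence that an assembly lacks have to borrow a location, and a similar repeat provides one. The borrowed alignment ends wherever similarity does, reproducibly, in everyone who carries that sequence.

Your breed could have an extra repeat-bearing segment within the interval, with the other chromosome merely holding the best available match. You would be reporting an exchange with a chromosome that is untouched. Such misplacement is known within a cattle chromosome, and could in principle cross between them.

So no, even a perfectly associated split needn't be a break. Sequence across both sites with long-range PCR and long reads, starting from unique flanks. Compare controls with homozygous carriers if you can, since a heterozygote's normal copy may be all that amplifies. A second site that matches the reference in homozygotes is probably intact. Then add the recovered allele to the assembly and realign all hundred animals. If a local insertion is the whole explanation, the signal should clear from both chromosomes.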